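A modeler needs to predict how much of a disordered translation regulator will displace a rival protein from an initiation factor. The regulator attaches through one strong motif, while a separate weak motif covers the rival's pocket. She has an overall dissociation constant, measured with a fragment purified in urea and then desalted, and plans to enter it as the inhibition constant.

Overall binding counts every anchored molecule, whereas displacement requires the weak motif too. If urea lastingly disrupts structure aligning them, anchoring persists while displacement collapses. She therefore needs natively purified fragment titrated against a pocket-specific probe.

Take total factor P, probe L, fragment C, bound probe B and probe dissociation constant Kd. Probe equilibrium gives free factor R = Kd × B/(L − B). Conservation gives bound fragment X = P − B − R. Hence her model needs Kc = R × (C − X)/X.

Evidence for such damage is sparse, so she should measure Kc for both preparations.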